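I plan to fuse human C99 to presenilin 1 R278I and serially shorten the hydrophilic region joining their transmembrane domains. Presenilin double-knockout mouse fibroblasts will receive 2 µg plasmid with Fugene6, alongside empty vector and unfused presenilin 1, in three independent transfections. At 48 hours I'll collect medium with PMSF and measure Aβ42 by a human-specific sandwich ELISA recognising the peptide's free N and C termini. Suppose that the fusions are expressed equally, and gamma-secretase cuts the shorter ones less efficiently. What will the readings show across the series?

Your sandwich ELISA gives a signal only when one molecule carries both the free amyloid-beta N-terminus and a free C-terminus at residue 42. Intact fusion, uncut C99 and peptides ending elsewhere should contribute little or nothing.

Could general degradation of the shortened fusions mimic that product? It would have to cut precisely after residue 42, which lies within the membrane, spare the rest of the peptide and deliver it to the medium. Proteasomes and lysosomes mostly destroy the sequence or leave assorted fragments, so this is very unlikely to mask a loss of gamma-secretase cleavage.

**The Aβ42 readings should therefore fall as the linker shortens**, with the longest fusion highest and any construct that is barely cut approaching background. With expression equal, that decline reflects reduced cleavage. R278I has low overall activity and favours Aβ43, so expect a modest starting signal, and the shortest constructs may be indistinguishable at the assay's floor. Empty vector and unfused presenilin 1 should both give background readings because neither supplies human substrate.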